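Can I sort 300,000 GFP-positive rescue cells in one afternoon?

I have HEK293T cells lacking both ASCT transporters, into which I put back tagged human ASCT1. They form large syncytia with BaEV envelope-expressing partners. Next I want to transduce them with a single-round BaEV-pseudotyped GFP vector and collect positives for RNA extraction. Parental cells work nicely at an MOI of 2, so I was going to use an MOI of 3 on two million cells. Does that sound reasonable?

Best answer: You would probably collect a few thousand cells at most. Your MOI is based on cells that let the vector in through ASCT2. With only human ASCT1, the same stock behaves as though diluted a thousandfold or more, so expect well below 1% positives. The syncytia offer no reassurance, because ASCT1 is good at cell fusion while being poor at BaEV vector entry.

First decide whether you need this envelope. If GFP delivery is the whole purpose, use VSV-G. If the BaEV entry route matters, measure it before reserving the sorter.

1. Run a small dose series, such as MOIs of 1, 3 and 10, on your rescue clone, the parental line and the unrescued knockout.
2. Give all three the same treatment. Knockout background may be about 0.01%, or up to 0.1% with spinoculation, enough to rival your signal. Spinning buys less than about tenfold, so it will not close the gap.
3. Record enough events to see roughly 100 positives in the rescue sample, then subtract the knockout fraction to get f.
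4. Work out the relative efficiency, r = −ln(1 − f)/MOI. For doses between those tested, use f = 1 − exp(−r × MOI).
5. Calculate sorter input as yield/(f × recovery). Supposing f is 0.002 and you recover half, you need 300,000/(0.002 × 0.5), or 300 million cells. At 10,000 events per second, that takes over eight hours.
6. If the time or vector requirement is too large, label another way, or sort a small population and expand it. Confirm its receptor expression before extracting RNA, since the few cells that admitted vector may not represent the clone.

The thousandfold figure rests on limited evidence and varies between clones, so base the booking on your own pilot.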